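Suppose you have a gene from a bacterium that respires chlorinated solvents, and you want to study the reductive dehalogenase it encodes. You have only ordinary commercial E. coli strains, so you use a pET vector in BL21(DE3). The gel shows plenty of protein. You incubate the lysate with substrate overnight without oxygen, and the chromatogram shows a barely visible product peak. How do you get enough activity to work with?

That gel tells you nothing about whether the protein received its cobalamin and two iron-sulfur clusters. Put the gene behind trc and move it into DH5α. Yes, I mean the cloning strain. Even relying on its own B12 uptake, it can substantially outperform BL21(DE3), perhaps because slower synthesis lets assembly keep up.

Next, add the uptake genes btuCEDFB on high-copy pRSFDuet. You will object that this is a T7 vector and DH5α has no T7 polymerase. Add it anyway, because it can roughly double both cobalt loading and activity. Background transcription from many copies might explain that, though this is unproven.

Grow the cells aerobically in rich medium, giving them 1 µM hydroxocobalamin at OD600 0.4–0.6. At 0.8–1.0, chill, purge with nitrogen, supply iron and cysteine, and induce with 1 mM IPTG overnight at 15 °C. Exclude oxygen from then on.

The evidence here is narrow, so run both hosts with identical plasmids, include an empty helper vector, and choose whichever makes the most product per amount of cells.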